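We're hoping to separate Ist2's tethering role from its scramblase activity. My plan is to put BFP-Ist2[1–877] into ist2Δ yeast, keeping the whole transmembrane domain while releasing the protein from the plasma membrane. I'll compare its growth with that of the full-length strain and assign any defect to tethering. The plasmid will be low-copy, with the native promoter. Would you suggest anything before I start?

A quick growth comparison could blame tethering for what is really a loss of working protein. This tagged truncation mislocalizes and looks aggregated, though findings are mixed across labs.

Image several of your transformants alongside full-length Ist2, with an ER marker. Look for even ER labeling, including the nuclear ring, then confirm that the protein is intact and recruits Osh6. If it is clumped, weak or misplaced, try another tag or cut point as an untested first remedy. Start the growth comparison once a construct passes.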